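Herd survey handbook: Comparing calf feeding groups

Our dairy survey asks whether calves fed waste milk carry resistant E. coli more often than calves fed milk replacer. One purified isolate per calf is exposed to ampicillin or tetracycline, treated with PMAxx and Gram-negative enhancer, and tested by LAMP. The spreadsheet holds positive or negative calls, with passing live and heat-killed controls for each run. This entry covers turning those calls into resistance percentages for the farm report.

1. Hold the ampicillin calls as indeterminate. With enhancer present, dye can enter ampicillin-exposed resistant cells and abolish their signal. This would understate resistance and could hide a difference between diets. The recorded controls contain no drug, so they pass regardless.
2. Test known resistant and susceptible strains with and without each antibiotic, comparing no dye, dye alone, and dye with enhancer. Only exposed cells show how drug and reagents interact.
3. Select, per drug, the treatment that leaves exposed resistant cells near the live signal and susceptible cells negative. Ampicillin will probably require dye alone. Tetracycline will probably require 1× enhancer, since omitting it can inflate apparent resistance.
4. Retest the isolates under those conditions, including both exposed reference strains in every run. Repeat any run in which either fails, because its calls cannot be trusted.
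5. Confirm previously indeterminate isolates, and a selection of the others, by broth microdilution. These conditions rest on sparse evidence and still miscall some strains.
6. For each drug and diet, calculate 100 × resistant isolates / isolates with valid calls. List unresolved isolates separately, since counting them as susceptible biases the percentage downward.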